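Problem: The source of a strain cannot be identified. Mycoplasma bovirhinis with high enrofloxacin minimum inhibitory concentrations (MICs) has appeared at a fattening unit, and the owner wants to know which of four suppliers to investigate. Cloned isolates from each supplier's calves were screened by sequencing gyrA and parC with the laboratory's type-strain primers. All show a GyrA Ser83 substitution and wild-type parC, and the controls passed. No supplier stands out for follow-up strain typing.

Likely cause: The screen misses parC′, a divergent homolog that often accompanies parC and may alone carry the Ser80 substitution. A normal parC trace therefore clears no supplier.

Remedy: Locate parC′ in field genomes, starting with the fattening unit's isolate, and give it its own primers. Sequence all three genes separately in every isolate. Shortlist those with substitutions at GyrA Ser83 plus Ser80 of either homolog (E. coli numbering). Confirm their MICs, since the link with parC′ is only an association seen in Japan, and then compare them by strain typing.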